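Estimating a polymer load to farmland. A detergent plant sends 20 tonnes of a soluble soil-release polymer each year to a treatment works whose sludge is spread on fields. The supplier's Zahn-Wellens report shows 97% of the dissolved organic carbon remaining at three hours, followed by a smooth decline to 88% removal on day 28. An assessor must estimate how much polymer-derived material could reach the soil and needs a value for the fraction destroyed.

It is tempting to treat 88% as destroyed. However, dissolved organic carbon (DOC) also falls when material attaches to sludge, which is the very route being assessed. An early sample cannot exclude this, because the fragments that sorb may take days to form. The report supports only this statement: "DOC removal was 88% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

Before crediting destruction, obtain oxygen uptake and DOC from the same vessels.

Wash fresh sludge after overnight aeration and suspend it at 100–500 mg/L, with 2.5–4 mg solids per mg test carbon. Fill replicate sealed bottles fitted with pressure sensors and sodium hydroxide CO₂ traps, alongside blanks, reference controls and toxicity controls. The headspace must cover the dose's entire oxygen demand plus about 1–1.3 mg O₂ per mg solids, an allowance the blanks should confirm. Hold the bottles in the dark at a constant 22–25 °C for 28 days, determining DOC at both ends.

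Oxygen consumption in grams is 32ΔPV/(8.314T), where ΔP is the pressure drop in pascals, V the headspace in cubic metres and T the temperature in kelvin. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Measured chemical oxygen demand serves when composition is uncertain.

A valid run has a reference reaching 60% within 14 days, blanks no higher than 150 mg O₂/L, replicate relative standard deviation no greater than 20%, and final pH of 6.0–8.5. Excessive blanks call for lower loading.

Biomass formation normally leaves oxygen some 10–20 points below DOC. A far larger shortfall, with oxygen under 60%, warrants monomer tests and residue analysis, and the missing carbon should be treated as potentially bound for soil.

Until then, screen with the full 20 tonnes. The evidence is too thin for a correction factor. Even the oxygen result comes from an unstandardized test, and it neither proves that every constituent degrades nor gives a treatment-works rate.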